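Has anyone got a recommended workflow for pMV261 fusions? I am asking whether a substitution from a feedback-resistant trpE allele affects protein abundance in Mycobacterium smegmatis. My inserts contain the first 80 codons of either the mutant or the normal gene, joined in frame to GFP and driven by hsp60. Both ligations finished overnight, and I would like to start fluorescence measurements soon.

Transform both ligations into DH5α and select on kanamycin as usual. Bypassing E. coli is worthwhile when hsp60 drives an intact feedback-resistant TrpE, whose unchecked activity is the suspected reason such constructs can fail even on rich medium. Your fusions contain just 80 codons of trpE, so they lack the catalytic machinery and cannot consume chorismate or make anthranilate. That concern therefore does not apply. Miniprep a few colonies, sequence the promoter and fusion, and electroporate the confirmed plasmids into M. smegmatis.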